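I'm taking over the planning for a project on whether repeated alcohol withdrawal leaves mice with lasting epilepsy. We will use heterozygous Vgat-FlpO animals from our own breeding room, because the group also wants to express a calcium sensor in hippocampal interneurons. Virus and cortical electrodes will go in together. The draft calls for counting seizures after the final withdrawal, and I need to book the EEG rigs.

The draft assumes that these mice have no seizures until we give them alcohol. With this line and this surgery, I have to check that. Adult carriers from one C57BL/6N colony seize spontaneously after hippocampal injection and electrode implantation, about half of them in a week of cortical recording. That makes existing epilepsy easy to misattribute in ablation work, and I could make the same mistake with withdrawal. The finding belongs to that colony, but I have no grounds for thinking ours is spared.

The most important booking is therefore before the first exposure. I'll let the animals heal through day 14, then run video-EEG day and night on days 15 to 21. I'll read all the carriers' traces before we begin. Any seizures will tell me that we have the problem, though not what produces it.

Next come the controls. I'll split carrier littermates between alcohol and control exposure, with the same virus, implant and handling. That gives both groups the same underlying tendency without my having to know its origin. I need them even if the first recordings look clean, since a week of surface EEG can overlook occasional or deep events.

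Both groups will stay on the rigs throughout the exposure cycles and for four weeks after the last. I'll look at each week on its own, because seizures during acute withdrawal don't show that anything permanent has happened. For each mouse I'll subtract its starting weekly count, then compare those differences between groups.

I'm borrowing a design that has never been evaluated against other options, but one more week of rig time is affordable. Clean baselines throughout, followed by enduring seizures only in the alcohol group, would support new epilepsy. Seizures before exposure would cap my claim at exacerbation. I'll book the rigs from day 15 for both groups.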